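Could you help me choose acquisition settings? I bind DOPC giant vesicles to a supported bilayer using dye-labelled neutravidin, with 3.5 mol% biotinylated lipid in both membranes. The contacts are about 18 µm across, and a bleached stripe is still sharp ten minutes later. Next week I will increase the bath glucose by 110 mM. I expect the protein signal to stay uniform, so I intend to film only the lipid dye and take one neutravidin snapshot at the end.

Film both channels from the first seconds, and expect dark holes in the neutravidin. Your stripe shows that bonds barely diffuse, but water blisters stretch them, driving them much harder toward places where the membranes remain close. They can slide there unbroken. Your dense packing should keep the holes small and peripheral, so resolve the contact edge well.

Match holes to lipid domes, then sum background-subtracted neutravidin intensity over the adhered area. A steady total supports sliding, while loss beyond photobleaching suggests rupture. Evidence for conservation is limited, so check several vesicles.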